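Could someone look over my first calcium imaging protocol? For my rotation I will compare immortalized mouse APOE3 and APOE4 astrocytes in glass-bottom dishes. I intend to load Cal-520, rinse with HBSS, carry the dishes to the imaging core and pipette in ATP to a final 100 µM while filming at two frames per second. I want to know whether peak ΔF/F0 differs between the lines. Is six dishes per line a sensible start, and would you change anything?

Six dishes per line is a reasonable start if you spread them over several passages, but change the HBSS first. With these lines, no number of dishes will make up for it.

In 10% fetal bovine serum (FBS), the APOE4 peak is roughly two and a half times the APOE3 peak. Take the serum away and the APOE3 peak catches up in 2-5 minutes, with no change in APOE4. Your difference would be gone by the time you reached the core, and the traces would look perfectly healthy. Something in the lipoprotein fraction keeps the APOE3 response small, though nobody has identified the molecule.

Here is how I would run it.

1. Make up DMEM with 10% FBS as your imaging medium. People usually choose phenol-red-free medium, held at pH 7.4. Use complete serum, since lipoprotein-deficient serum and B27 both lose the difference.
2. After loading Cal-520, rinse two or three times with that medium. A typical de-esterification period is 20-30 minutes, also in that medium.
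3. Carry and image the dishes in it. If your loading buffer is serum-free, the time back in serum takes care of that, because APOE3 peaks come down again within five minutes.
4. Prepare your ATP addition in it too, so the dish stays at 10% FBS.
5. Film a baseline, add ATP to 100 µM and calculate (peak F − F0)/F0, where F0 is the resting fluorescence after background subtraction.
6. Plate extra dishes of each line for lipid withdrawal. Switch these to HBSS at the microscope, 2-5 minutes before recording. Give some of them another five minutes in complete serum before the ATP, as a reversal control.

Plot the extra dishes as their own conditions, and run your APOE3 versus APOE4 test on the ones that stayed in serum from the first rinse onward.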